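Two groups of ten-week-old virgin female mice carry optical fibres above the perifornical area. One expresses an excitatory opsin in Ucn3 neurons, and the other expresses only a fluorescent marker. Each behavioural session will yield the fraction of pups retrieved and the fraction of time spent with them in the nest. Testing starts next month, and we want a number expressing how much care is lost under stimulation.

Each measurement arises from what the female has learned so far, minus whatever the laser suppresses. Write care in session t as y(t) = L(t) − S(t), with S assumed to be zero without stimulation.

Testing raises L, but it can also change S. After one unstimulated first encounter, parenting may withstand Ucn3 activation, leaving S near zero. Subtracting a baseline cannot restore it. Females must therefore remain pup-naive until a stimulated first session.

We still need an unstimulated reference, followed by stimulation to reveal a decline. This gives ON, OFF, ON, in five-minute tests at fixed intervals, with controls treated identically.

For the last two sessions, d = y(2) − y(3) = S(3) − [L(3) − L(2)]. Controls supply the practice term alone, so if both groups learn similarly, d − mean control d estimates S(3). Divide by the pooled within-group standard deviation of d, then average across both measures.

Test the group-by-session interaction, expecting the deficit chiefly in session three. This score is unvalidated, and the order evidence is slight. Compare groups during OFF, since persistent suppression would reduce d.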